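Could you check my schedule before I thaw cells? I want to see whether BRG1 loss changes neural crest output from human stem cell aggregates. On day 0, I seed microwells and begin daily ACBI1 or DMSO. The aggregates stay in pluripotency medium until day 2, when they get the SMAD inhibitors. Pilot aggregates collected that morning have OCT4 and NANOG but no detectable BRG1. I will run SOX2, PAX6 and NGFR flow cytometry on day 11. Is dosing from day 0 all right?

Dosing from day 0 is the usual choice, and it can miss an early fate effect when day 0 is also the moment of induction. Cells then receive the cue before BRG1, or its influence on chromatin, has gone. Your cue comes two days after the first dose, when the aggregates are already depleted and still express pluripotency factors, so that problem does not arise.

Go ahead as written. Renew compound daily through day 11, and compare the NGFR-positive, SOX2/PAX6 double-negative fraction with DMSO. You need no dose before seeding.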